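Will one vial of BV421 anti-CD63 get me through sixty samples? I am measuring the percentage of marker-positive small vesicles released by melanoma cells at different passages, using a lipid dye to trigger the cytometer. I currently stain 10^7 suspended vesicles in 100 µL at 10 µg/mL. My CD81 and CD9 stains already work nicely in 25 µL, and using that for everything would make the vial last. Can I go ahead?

Keep CD63 at 100 µL until you have validated a cheaper recipe. Simply shrinking it could cost you some 75% of your positives, even though CD81 and CD9 tolerate it, and going to 20 µg/mL may not help. Try scaling the vesicles down too: 2.5 × 10^6 in 25 µL at 10 µg/mL uses 250 ng instead of 1,000. Adopt that only if its isotype-gated percentage matches your current reaction and rises no further with added antibody, added volume or reduced input. Other clones may behave differently, so check each antibody individually.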